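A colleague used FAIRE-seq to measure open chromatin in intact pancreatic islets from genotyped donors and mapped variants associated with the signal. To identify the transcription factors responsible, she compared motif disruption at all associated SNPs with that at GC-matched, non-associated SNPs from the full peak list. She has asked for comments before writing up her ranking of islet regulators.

This ranking could omit factors specific to alpha or delta cells, because variants and nonfunctional motif matches elsewhere dilute their enrichment. GC matching cannot repair that. She should take each cell type's open regions from an independent islet single-cell ATAC atlas and restrict both associated and control SNPs to each set. Restricting the controls keeps ordinary motif content from mimicking genetic effects. She can then compare disruption rates by Fisher's exact test, correcting across motifs and sets. The gain in islets is uncertain, so she should report her pooled ranking alongside.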